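Four days after an irritant is injected, a mouse's abdominal cavity can hold a normal number of macrophages even though those cells migrate poorly. The suggested explanation, still unproven, is that they both arrive and leave more slowly. I would have taken that count at face value.

I've also been reading about wheat carrying an added gene for a transcription factor. Leaves have plenty of message and no visible protein, probably because their disposal machinery keeps pace, while young stems accumulate it. What links these is that the observer sees only the balance left after losses.

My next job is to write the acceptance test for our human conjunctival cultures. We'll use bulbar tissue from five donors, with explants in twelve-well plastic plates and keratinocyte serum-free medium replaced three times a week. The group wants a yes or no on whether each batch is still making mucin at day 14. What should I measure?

"Still making" asks about inflow, and my first instinct, a stain, would give me another balance. A balance can barely move when inflow stops, provided outflow is small. The goblet cell corresponds to the cavity and its mucin to the macrophages, so I could approve batches that have shut down. Wheat reminds me to read message and protein separately, though here it would be the protein that flatters.

I couldn't have deduced how far they diverge. These outgrowths keep staining, and secrete a little, when MUC5AC message is beyond detection and full-size protein is nearly lost. Old stores may be responsible, so testing the medium alone won't do.

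I'll freeze dispase-isolated epithelium on day 0 and compare it with explant-free outgrowths on days 7 and 14. I'll run RT-qPCR, blot reduced lysates on a 3–8% Tris-acetate gel for the smear from 500 kDa up, and measure lysate and supernatant mucin by UEA-1 lectin assay. All must hold up through week two. If transcript is absent while the reference genes and day-0 target amplify, the batch fails.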